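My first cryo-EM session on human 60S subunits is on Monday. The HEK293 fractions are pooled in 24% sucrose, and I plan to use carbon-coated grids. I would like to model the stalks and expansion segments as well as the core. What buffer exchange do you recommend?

Avoid a complete exchange, because free subunits can aggregate and fray without sucrose, even on carbon. Add five volumes of buffer containing 9.6% sucrose to reach 12%, ultrafilter to about 2 µM, and dilute tenfold before plunging to leave 1.2%. The optimum is uncertain, so check nearby levels for clumps and contrast.

A 2 Å core does not guarantee intact outer rRNA. Before describing missing regions as flexible, repeat with more sucrose and compare equally sized particle sets at 6 Å. Restored density suggests preparation damage.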